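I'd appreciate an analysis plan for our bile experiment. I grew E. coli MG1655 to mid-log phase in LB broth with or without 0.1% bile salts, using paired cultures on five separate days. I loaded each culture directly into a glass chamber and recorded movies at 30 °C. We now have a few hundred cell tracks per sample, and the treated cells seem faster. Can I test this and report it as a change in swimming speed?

Yes, an ordinary paired comparison will do. Bile complicates motility results when they come from spreading through soft agar, because it can weaken the gel and enlarge halos by itself. Your cells were swimming in broth, so there was no gel to weaken. They also remained in their growth medium during filming, so the treatment was still present.

Calculate each track's speed as path length divided by elapsed time. Use the same frame rate, tracking settings and minimum track duration for both conditions, and check that the movies show no bulk drift. Apply one rule throughout to separate swimmers from cells that merely jiggle.

For each culture, calculate the median speed of the swimmers and the fraction of cells swimming. Subtract the control speed from the treated speed for each day, then report the mean difference with its 95% confidence interval and a paired t-test. Your sample size is five pairs, since tracks from one culture are not independent biological replicates.

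If the analysis supports an increase, report faster swimming in 0.1% bile salts under these conditions.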